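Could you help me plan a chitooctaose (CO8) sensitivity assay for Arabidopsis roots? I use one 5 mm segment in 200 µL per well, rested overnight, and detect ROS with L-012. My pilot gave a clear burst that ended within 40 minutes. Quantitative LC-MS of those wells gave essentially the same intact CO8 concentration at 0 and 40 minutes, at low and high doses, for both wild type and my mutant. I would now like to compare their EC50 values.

You can use an ordinary dose series. The concern with CO8 arises when root chitinases deplete it during the recording. Medicago roots can break down about half in 10 minutes, which calls for 1 mM acetazolamide before and during exposure. Your LC-MS readings show that the dose holds steady for both genotypes in your wells. An inhibitor would offer no useful protection and could introduce side effects, so leave it out.

1. Grow both genotypes together and cut segments from the same root region. Keep the pilot's seedling age, tissue amount and volume, since your concentration measurements apply to those conditions.
2. Distribute the genotypes across a white plate, and let each segment recover overnight in 200 µL water.
3. Make CO8 dilutions from about 0.1 nM to 10 µM, each containing 10 µg/mL horseradish peroxidase and 0.5 mM L-012. Make a matching mix without CO8 for blanks.
4. Remove the water gently and add 200 µL of the appropriate mix, using several wells per dose and genotype.
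5. Begin reading immediately and continue for 40 minutes.
6. Subtract the blank for the same genotype, then integrate each trace over the same interval.
7. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), using the concentrations you added. Give each genotype its own maximum so that a smaller burst is not mistaken for lower sensitivity. Widen the range if either curve fails to level off.
8. Repeat with independently grown batches and compare log EC50 between genotypes, treating the batch as the replicate.

Present each EC50 and the mutant-to-wild-type ratio with confidence intervals, and list the maxima alongside them. A reliably higher EC50 in the mutant can be read in the usual way, as lower sensitivity of its ROS response to CO8.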